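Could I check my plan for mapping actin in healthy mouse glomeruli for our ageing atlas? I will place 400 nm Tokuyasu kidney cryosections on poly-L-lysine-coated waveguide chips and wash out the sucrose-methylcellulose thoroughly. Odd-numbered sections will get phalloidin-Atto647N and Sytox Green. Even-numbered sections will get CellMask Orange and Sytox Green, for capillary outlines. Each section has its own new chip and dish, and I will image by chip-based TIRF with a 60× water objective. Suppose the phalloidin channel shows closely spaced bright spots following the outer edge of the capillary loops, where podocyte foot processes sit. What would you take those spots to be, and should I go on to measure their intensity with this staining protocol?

The first comparison is between the size of the structures and what your optics can separate. Mouse foot processes are a few hundred nanometres wide and contain concentrated actin bundles, while a high-aperture 60× water objective resolves roughly 350 nm in the far red. They should give a beaded line outside the capillary, with some neighbours merging. The evanescent field samples only the lowest 100 to 200 nm of your section, which limits overlap. Endothelial actin is much sparser, and mesangial actin lies centrally between the loops.

Atto647N is somewhat hydrophobic and can stick to membranes, but phalloidin binds tightly to a very abundant target here, and nonspecific binding would be unlikely to dominate in just this pattern. CellMask could outline the same processes, but it is on different sections, with separate chips and dishes, so it cannot contribute. Sytox Green is spectrally distant and mainly nuclear. Tokuyasu preparation avoids the solvents and resin that compromise phalloidin binding, and your wash removes the embedding film. Age pigment tends to form irregular granules in cell bodies, especially in tubules, rather than orderly rows.

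The illumination matters more for brightness than for identity. Multimode waveguides produce interference patterns, but these would not selectively trace curved capillary walls, and routine mode averaging suppresses them. Coupling efficiency and propagation loss, however, can differ between chips by as much as a modest ageing effect. Since each section has its own chip, raw counts would mix actin content with excitation strength. Small variations in section contact should mostly add scatter across your sampled glomeruli.

I would read the spots, with good confidence, as F-actin in podocyte foot processes, sometimes more than one per spot. Go ahead and measure their intensity with the staining protocol unchanged. Because excitation may vary between chips, normalise to a common far-red fluorescent standard imaged on the same waveguide beside each section.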